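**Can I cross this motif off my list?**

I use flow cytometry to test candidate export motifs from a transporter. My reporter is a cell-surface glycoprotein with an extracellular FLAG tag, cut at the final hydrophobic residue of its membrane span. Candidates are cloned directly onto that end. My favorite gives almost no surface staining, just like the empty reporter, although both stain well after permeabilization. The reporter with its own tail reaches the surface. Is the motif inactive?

The usual approach is to compare surface-to-total staining with the empty reporter and reject candidates that add nothing. Its flaw is that both constructs may share a defect that overrides the motif. Ending at the last hydrophobic residue often removes neighboring lysines or arginines that help anchor the span, which can strand the protein in the endoplasmic reticulum (ER).

Look up your reporter's native junction. If you deleted a basic residue, put it back and run four samples together: empty reporter, reporter with motif, reporter with residue, and reporter with residue followed by motif. Subtract background and calculate surface-to-total staining for each, keeping the intact reporter as a reference. A rise only in the fourth sample suggests that export needs both features. Swap in a neutral residue to see whether charge or distance matters.

Cytometry cannot locate the internal pool, so also check endoglycosidase H resistance against a PNGase F control.

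Evidence for this comes from one receptor, and recovery may be incomplete. For now, mark your candidate "inconclusive, basic flank possibly missing."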